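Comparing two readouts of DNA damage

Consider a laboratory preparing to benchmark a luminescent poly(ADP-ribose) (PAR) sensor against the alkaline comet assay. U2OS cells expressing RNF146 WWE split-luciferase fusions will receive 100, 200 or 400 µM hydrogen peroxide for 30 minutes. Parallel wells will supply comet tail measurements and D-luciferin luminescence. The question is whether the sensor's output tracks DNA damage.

The comparison must cover the sensor's rising range, which is about 12.5–50 µM peroxide under these conditions. All three proposed doses lie where luminescence is suppressed, so poor agreement with comet tails could wrongly discredit a functioning sensor.

Extend the twofold series down to about 3 µM. Include a matched nonbinding R163A WWE line to check for PAR-independent changes, and divide each line's luminescence by its vehicle reading. An increase restricted to the sensor indicates PAR. Benchmark against comet measurements using only doses on the ascending limb of the luminescence curve.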